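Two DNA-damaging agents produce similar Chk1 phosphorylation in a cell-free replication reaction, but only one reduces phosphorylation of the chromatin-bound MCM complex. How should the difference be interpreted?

The loss of MCM phosphorylation probably reflects something that agent does beyond activating Chk1. My first guess would be less Cdc7 kinase (DDK) acting on chromatin. Similar Chk1 phosphorylation does not establish equivalent signalling, however, because the readout can saturate.

- DDK recruitment or activity may be inhibited, or opposing PP1 activity increased. Blot chromatin for PP1, Cdc7 and Dbf4 or Drf1. DDK loss points to recruitment, while normal binding points to kinase activity or dephosphorylation.
- There may be less MCM loaded. Normalize the phosphorylated signal to total chromatin MCM, and add the agent after licensing.
- If your system forms nuclei, the agent may impair assembly or import, limiting kinase access. In Xenopus egg extract, etoposide added with sperm can trap topoisomerase II, stunt nuclei and lower bound Cdc7. This may not hold everywhere, so compare nuclear size, import and Cdc7 after addition at 0 and about 30 minutes.

I would run both agents at two or three doses over a time course, with and without an ATR inhibitor, measuring those proteins and DNA synthesis together. Include a Cdc7 inhibitor control to confirm that your MCM signal reports DDK, since CDK and ATR also phosphorylate MCM subunits.

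Rescue by ATR inhibition would show that the checkpoint is needed, though it may not be sufficient. Its strength, timing or targets may differ, or both agents may recruit PP1, which wins only where Cdc7 is also reduced. Suspect the latter if MCM phosphorylation recovers while Cdc7 stays low. If Chk1 phosphorylation disappears but MCM phosphorylation stays low, test ATM and DNA-PK inhibition before calling the effect checkpoint independent.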